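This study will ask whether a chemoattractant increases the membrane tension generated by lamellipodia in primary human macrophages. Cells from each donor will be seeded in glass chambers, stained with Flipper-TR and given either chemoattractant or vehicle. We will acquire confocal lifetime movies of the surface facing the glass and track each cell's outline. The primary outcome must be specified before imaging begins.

The obvious outcome, peripheral minus central lifetime, is biased. Free membrane at the outline reads approximately 0.25 ns above glass-adhered membrane, producing a 1–2 µm rim independently of actin. Our outcome will instead be the linear slope behind advancing edges, from the rim's inner boundary to about 10 µm. For each condition, we will first subtract the profile of shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, using its flattening point to locate that boundary in macrophages. If matching fails, unsubtracted fits will start at 2 µm.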